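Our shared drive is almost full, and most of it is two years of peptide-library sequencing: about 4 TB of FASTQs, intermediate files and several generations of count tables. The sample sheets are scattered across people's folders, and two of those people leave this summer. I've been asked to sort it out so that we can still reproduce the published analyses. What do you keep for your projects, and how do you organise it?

I'd keep the raw FASTQs, sample sheets, library references, code and the exact tables behind each paper. Nearly everything else can be regenerated. Start with the sample sheets, though, because FASTQs are of little use once nobody knows which barcode was which sample.

This is the order I'd work in:

- Collect the sheets now, keeping the originals, and merge them into one manifest with a row per sample per run. Include barcodes, plate, well, library version, control status, FASTQ name and paper. Have the two leavers check their entries and hand over scripts, including anything on their laptops.
- Organise the drive into raw data by run, references by library version, analyses by project, and scratch. Analyses should point to the raw files rather than copy them.
- Gzip the FASTQs, record checksums and keep two verified copies in separate places, such as institutional archive storage and cold cloud storage. Check retrieval fees first. SRA or ENA is a good additional home for published data, where consent allows.
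- Freeze a read-only folder for each paper, containing its count and hit tables, sample list, code, parameters, software versions or container, and a short README. Include which beads-only controls were used and which samples were excluded, since both change the results.
- Delete alignments, trimmed reads, duplicate FASTQs and superseded tables that no paper or current project uses. Check sizes first, as alignments and uncompressed reads are usually the big savings, while count tables are cheap to keep.

Before deleting anything, have someone who is staying reproduce a key figure from each paper from the archived files, while the leavers can still help. If it doesn't match, keep that project's intermediates until you know why. Ask IT to preserve both leavers' folders before their accounts close, and check your funder's retention rules.

From then on, make a completed sample sheet a condition of processing any run, and clear scratch every 90 days.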